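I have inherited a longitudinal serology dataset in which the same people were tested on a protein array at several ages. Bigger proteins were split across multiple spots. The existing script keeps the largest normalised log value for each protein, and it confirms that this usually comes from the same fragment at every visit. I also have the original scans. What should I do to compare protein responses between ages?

Fragments of one protein need not share a time course. The strongest can reach its biological limit or the assay's upper limit early, while binding to the others keeps developing. Your script would then report stability, and its consistency check would pass.

Test agreement over time instead. Within each person, take the Pearson correlation for every pair of a protein's fragments, then average across pairs and people. Real antigens should generally agree better than proteins near background. Where a bright protein does not, graph its fragments by age and look for saturation in the scans.

If you see an unchanging leader above moving fragments, replace the maximum with the sum of all k log values divided by k, using the same fragments throughout. Leave the leader in, since brightness alone does not make it an artefact. Should that average remain nearly level, present the leader and the remainder separately too.

A lone, unsaturated responder among silent fragments can keep its maximum, and parallel fragments make the choice unimportant. Support for the masking pattern is narrow, so establish which case you have.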